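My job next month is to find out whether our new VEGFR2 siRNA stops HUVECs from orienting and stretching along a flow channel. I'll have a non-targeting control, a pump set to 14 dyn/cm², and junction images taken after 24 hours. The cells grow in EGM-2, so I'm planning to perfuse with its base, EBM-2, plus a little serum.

HUVECs depleted of VEGFR2 still align and elongate in EBM-2, whereas in M199 both responses are suppressed. That holds with serum matched and supplements left out, and nobody knows why. So my plan could make a perfectly good siRNA look useless, or the receptor look irrelevant. I need control and silenced cells from one donor in each medium, with 2% serum and identical shear throughout, and I need to verify depletion in both. I'll order M199 today, look for the phenotype there, and report the EBM-2 result beside it.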